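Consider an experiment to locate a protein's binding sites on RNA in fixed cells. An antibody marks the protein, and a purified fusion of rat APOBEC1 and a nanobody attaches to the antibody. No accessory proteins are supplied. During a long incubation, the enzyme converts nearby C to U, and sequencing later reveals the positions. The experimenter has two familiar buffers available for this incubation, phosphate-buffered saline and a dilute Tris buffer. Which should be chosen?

Saline seems the natural choice because it resembles physiological conditions. Yet a purified enzyme need not tolerate the conditions in which it works inside a cell. Cofactor-free rat APOBEC1 fusions can give no editing detectable by Sanger sequencing in as little as 75 mM NaCl, roughly half the level in saline. The same can happen at 25 °C. Salt might loosen the enzyme's hold on RNA, or activity might be so low that a modest slowdown conceals it.

Each buffer nevertheless has a place. Bind the fusion in a PBS-based solution for an hour on ice, trying concentrations around 1 µg/mL, since specificity can suffer on either side. Give six cold washes in PBS with Tween-20, then two in cold editing buffer. This contains 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor. Leave the cells in it for 16 hours at 37 °C. The cold, salty stages probably restrain early editing, although they have not been shown to abolish it or to improve specificity. Where that matters, stop one sample after binding and sequence it deeply.

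Findings vary among laboratories, and these limits come from a single construct and RNA. The first experiment should therefore be accompanied by duplicate overnight tube reactions at 37 °C in 20, 75 and 150 mM NaCl, a pair at 25 °C in 20 mM, and a control without enzyme. Include salt from the enzyme stock in each total, and read the products by RT-PCR and Sanger sequencing.

For the map itself, retain clusters of edits common to three replicates and remove those seen with buffer alone. This sharpens motif enrichment at the cost of more than nine-tenths of the clusters, perhaps including genuine sites. Considerable background survives, so compare against a sample lacking primary antibody.

A saltier or cooler condition that proves to support editing may be used, but cannot then serve to halt the enzyme. Until such a result is in hand, choose dilute Tris at 37 °C.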